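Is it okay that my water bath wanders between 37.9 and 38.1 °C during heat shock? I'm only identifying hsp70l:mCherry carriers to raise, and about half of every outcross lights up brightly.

Yes, that's fine. Zebrafish hsp70l heat shocks are routinely done anywhere from 37 to 39 °C, so a tenth of a degree either side of 38 won't matter for identifying carriers. Bright signal in about half of each outcross is what a heterozygous parent should give, which suggests you're finding essentially all of them.

Keep your protocol as it is and raise the bright ones.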